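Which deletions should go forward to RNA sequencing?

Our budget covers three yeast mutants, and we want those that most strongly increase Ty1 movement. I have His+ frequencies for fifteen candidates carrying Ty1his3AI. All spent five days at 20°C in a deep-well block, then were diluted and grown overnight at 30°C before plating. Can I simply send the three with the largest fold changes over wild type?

Accepted answer: Remeasure before spending the money, because those frequencies are not a running total of insertions. Five days probably took many wells into stationary phase, which can cut apparent rates something like sixfold. The His+ proportion also drops with doublings during regrowth, so a mutant that barely divided overnight could top your ranking just by losing less.

Start independent cultures from 30°C cells at about 5,000 per mL. Grow them at 20°C to a density that pilot curves show is mid-exponential for all, perhaps 10⁷ per mL. Collect each strain when it gets there, so that all complete about eleven doublings, and plate immediately with and without selection. Rank the dilution-corrected His+ counts per viable cell.

These effects are not well characterized across mutants, so confirm your finalists at another density. To see whether regrowth skewed the original order, measure frequency before (f0) and after (f1) an overnight and compare w = (f1/f0)^(1/g) among strains. Here g is the number of doublings calculated from colony-forming units. Unequal w can masquerade as altered mobility.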